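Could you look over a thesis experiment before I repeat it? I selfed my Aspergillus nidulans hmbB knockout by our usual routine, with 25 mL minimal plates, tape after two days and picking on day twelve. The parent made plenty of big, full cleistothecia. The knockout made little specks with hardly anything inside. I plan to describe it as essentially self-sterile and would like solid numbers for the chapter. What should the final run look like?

Change the plates before you settle on that description. Taping encourages fruiting in many strains, but more oxygen restriction is not always better. An hmbB knockout makes tiny, nearly empty bodies both under tape and on ordinary unsealed plates, yet can make some full-sized ones on deep, unsealed agar. Your parent tolerates either closure, so its health does not validate the setup.

Pour 40–45 mL into each 9 cm dish for both strains. Include complete medium alongside your minimal medium, because that is where the effect is established. Confirm that the veA alleles match, and inoculate with room for free colony margins. Keep the cultures fully dark at 37 °C with lids on, using no tape, Parafilm or airtight box.

Run your taped plates and unsealed 25 mL plates in parallel. This advice rests on little evidence, oxygen's role is an inference, and your dishes may need a somewhat different volume.

Day twelve is also too early for judging yield. Set aside plates for weeks two, four and six, and inspect them for drying. Expect about a thousand spores per large body at first, increasing roughly tenfold each fortnight. Viability starts near one in a hundred and is practically gone by week six, so use week four for your main figure.

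At harvest, search the colony margin for the few bodies around 200 µm across. Score them apart from the miniatures and note each class's frequency. Clean at least ten, measure them, and crush each separately. Count under the microscope, excluding reddish granular material. Then plate 100,000 or more knockout spores, pooled if necessary, and calculate percentage viability as 100 × colonies / ascospores plated.

Your parent should give bodies of roughly 180–300 µm holding 100,000 to a million spores, about 30% viable. The knockout's viability will remain poor. State volume, closure, age and sampling position beside every number.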